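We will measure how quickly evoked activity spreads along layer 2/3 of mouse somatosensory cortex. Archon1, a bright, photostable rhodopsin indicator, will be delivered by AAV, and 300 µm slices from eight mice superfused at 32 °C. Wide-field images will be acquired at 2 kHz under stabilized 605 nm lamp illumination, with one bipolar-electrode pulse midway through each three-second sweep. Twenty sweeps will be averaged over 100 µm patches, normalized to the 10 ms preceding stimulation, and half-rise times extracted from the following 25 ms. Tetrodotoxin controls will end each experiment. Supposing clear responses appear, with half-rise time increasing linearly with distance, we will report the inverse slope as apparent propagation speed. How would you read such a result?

Let's start with photons. Archon1 is bright for a rhodopsin but dim beside GFP, and a lamp supplies perhaps tens of milliwatts per square millimetre, well below typical single-cell laser intensities. However, we are pooling membrane across 100 µm patches and averaging twenty sweeps, which cuts shot noise about 4.5-fold. Too little light would give us noisy or absent responses, so clear ones would largely settle that worry.

Could something else produce the signal? Metabolic autofluorescence and swelling-related scattering both follow activity and can vanish in tetrodotoxin, but they develop over hundreds of milliseconds to seconds and should contribute little within 25 ms. Flavins also barely absorb at 605 nm, and the slice has no circulating blood. Fast scattering changes are tiny, roughly a part in ten thousand, and would themselves track electrical activity. Bleaching should be negligible over our 35 ms analysis span, and illumination transients have about 1.5 seconds to settle. A stimulus artifact would appear everywhere at once and survive tetrodotoxin.

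Now we can compare timescales. At a rough 0.05 to 0.3 m/s, activity crosses one patch in 0.3 to 2 ms and a millimetre in 3 to 20 ms. Frames every 0.5 ms can resolve that slope across several patches, and the window accommodates it. Archon1 responds within about a millisecond to a few milliseconds, and a delay shared by all patches shifts the intercept without changing the slope. Half-rise timing is also fairly insensitive to amplitude falling with distance. Synaptic delays and dendritic integration do contribute, so we cannot equate the result with axonal conduction velocity, but the word "apparent" already allows for that.

I would go ahead as planned and read a linear, tetrodotoxin-sensitive result as the apparent speed of population depolarization along layer 2/3 at 32 °C. Given clear responses, I am fairly confident that the risk of an optical artifact creating that slope is low.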